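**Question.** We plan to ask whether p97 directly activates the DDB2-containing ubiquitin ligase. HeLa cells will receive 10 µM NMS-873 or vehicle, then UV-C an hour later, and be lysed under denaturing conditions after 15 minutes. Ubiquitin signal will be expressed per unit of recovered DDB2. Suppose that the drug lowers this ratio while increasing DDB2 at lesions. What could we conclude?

**Model answer.** Uneven pulldown would not explain the drop, because the ratio corrects for recovery.

However, turnover stops long before the enzyme is called on. A reaction that uses recycled material can then fail for lack of supplies, with its enzyme intact. This ligase needs ubiquitin that p97 helps recycle, so we could mistake a starved ligase for one missing its activator.

We could conclude only that pretreatment reduces the modification. A p97 inhibitor, like a proteasome inhibitor, can suppress induced ubiquitylation despite greater chromatin retention, probably by exhausting free ubiquitin beforehand. Other laboratories' results are inconsistent, so test this explanation locally. Run an hour of 50 µM MG132 in parallel, with unirradiated controls for every treatment, and measure free ubiquitin and XPC ubiquitylation. XPC shares this ligase, making free ubiquitin the more telling measurement. If both fall with both drugs, favor general depletion and make no claim of direct activation.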